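A shrunken nucleus often lies beside those synuclein deposits in mouse brain that lack the customary phosphate marker. Nobody knows why, but counting only marked deposits leaves out a disproportionate share of dying cells.

In cultured inner ear, high-dose cisplatin nearly erases the hair cell marker MYO7A, probably by blocking protein synthesis, although the cells remain. In both cases, the cells that drop out of the count are an unrepresentative, damaged set.

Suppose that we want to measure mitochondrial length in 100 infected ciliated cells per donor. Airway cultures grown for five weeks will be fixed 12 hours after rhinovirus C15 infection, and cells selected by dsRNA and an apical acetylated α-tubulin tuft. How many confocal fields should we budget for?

Admission to this sample depends on a feature that the treatment may destroy, and such rules favour lightly affected cells. The virus acts like cisplatin and the tuft like MYO7A, so extra fields would only enlarge a biased sample.

Infected ciliated cells can lose apical tubulin by 12 hours yet stay positive for the lineage factor FOXJ1. Select by nuclear FOXJ1, and record tufts as an outcome. Because laboratories' findings differ, first count tuftless FOXJ1-positive cells in infected and donor-matched mock pilots. If a field held ten infected FOXJ1-positive cells, four of them tufted, selecting tufts would take 25 fields and omit most eligible cells. You would instead budget ten fields and measure every infected FOXJ1-positive cell.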